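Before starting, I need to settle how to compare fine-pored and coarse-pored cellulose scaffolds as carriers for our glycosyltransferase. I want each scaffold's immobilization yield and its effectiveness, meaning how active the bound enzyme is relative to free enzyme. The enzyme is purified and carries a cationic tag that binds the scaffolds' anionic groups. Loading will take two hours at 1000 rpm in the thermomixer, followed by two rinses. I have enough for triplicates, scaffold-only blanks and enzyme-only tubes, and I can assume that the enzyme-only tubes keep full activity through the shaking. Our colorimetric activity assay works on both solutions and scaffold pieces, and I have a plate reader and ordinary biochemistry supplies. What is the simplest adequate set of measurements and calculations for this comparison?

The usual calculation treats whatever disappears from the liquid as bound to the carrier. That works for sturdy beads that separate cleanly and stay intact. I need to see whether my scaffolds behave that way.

I also need to ask what is disappearing, because an activity assay cannot tell enzyme that has left the liquid from enzyme that has died in it. My enzyme-only tubes stay active, but they contain no scaffold. A porous piece tumbling at 1000 rpm adds a large surface and may churn in air, and proteins can unfold at such interfaces. Unbound enzyme could therefore lose activity while the controls look perfect.

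Would that matter? If 20% bound and another 20% were inactivated in solution, I would report twice the true yield and half the true effectiveness. I don't know that this will happen, but the two pore structures need not do equal damage, so even the ranking is at risk. Since my enzyme is purified, a protein assay counts it whether active or not.

I'll load equal scaffold masses in triplicate and measure Bradford protein and activity in the starting solution and in each supernatant pooled with its rinses, correcting with the shaken scaffold-only blanks. Then I'll assay the rinsed pieces. I'll check the liquid for precipitate or scaffold fragments, since protein lost in either would be counted as bound.

Bound protein is offered minus recovered protein, and yield is bound divided by offered. Effectiveness is the piece's activity divided by the product of bound protein and starting specific activity.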